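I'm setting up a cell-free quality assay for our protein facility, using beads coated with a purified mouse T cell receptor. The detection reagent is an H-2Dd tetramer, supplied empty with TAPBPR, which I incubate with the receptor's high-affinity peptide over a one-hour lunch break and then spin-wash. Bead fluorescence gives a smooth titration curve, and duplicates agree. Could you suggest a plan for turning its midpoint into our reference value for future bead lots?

Fix the reagent before setting the reference. Peptide enters chaperoned H-2Dd slowly, so your tetramer probably still carries TAPBPR, which filtration cannot strip off. Duplicates would share that defect. On cells it raises the midpoint around two- to threefold, but evidence is sparse, and you would need to measure the shift on beads yourself.

Prepare a new lot at ten peptides per MHC monomer and refrigerate it at 4 °C overnight. Next morning, add tenfold molar biotin for one hour at room temperature, then wash with approximately 1,000 volumes of PBS in a 100 kDa concentrator.

Make SDS-PAGE your acceptance test. An unloaded sample will locate TAPBPR at 45–50 kDa, and the loaded lot must lack that band. Otherwise, continue loading and verify peptide binding before washing once more.

Validate the accepted lot by titration on cognate cells with refolded and irrelevant-peptide comparators. Then derive your bead reference from several independently loaded lots, each stored at 4 °C for no more than three weeks.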